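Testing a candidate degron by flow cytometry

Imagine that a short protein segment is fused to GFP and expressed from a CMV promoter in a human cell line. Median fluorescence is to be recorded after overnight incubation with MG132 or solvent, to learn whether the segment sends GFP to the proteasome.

A hasty report would take dimmer cells to mean that the proteasome is uninvolved, yet fluorescence also depends on synthesis. In chicken LMH cells, 50 µM MG132 for 24 hours lowers both the mRNA and the protein of CMV-driven serum amyloid A. Whether GFP reporters share this response is an open question, so check by measuring reporter mRNA in every treated and solvent sample, using RT-qPCR on DNase-treated RNA. If the transcript declines, draw no conclusion about degradation from brightness, and measure the fusion's turnover with a short chase.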